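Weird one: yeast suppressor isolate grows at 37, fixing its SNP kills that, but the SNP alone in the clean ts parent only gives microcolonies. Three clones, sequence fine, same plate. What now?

Your SNP looks necessary but not sufficient for full growth at 37°C, so it is probably a partial suppressor, and the isolate carries a second change that helps it. That could be another point mutation or, commonly in yeast, an extra chromosome or amplification, especially one covering the ts allele.

First spot dilutions at 34 to 37°C beside the unedited parent and the isolate, with half-degree steps near the parent's limit, where a small gain in function shows best. Clear rescue there means the SNP suppresses by itself. Then, to find the helper:

1. Check any genome reads for coverage by chromosome and across the ts gene, and revisit the other variants. If you have none, sequence the isolate and parent.
2. Cross the isolate to a ts strain of opposite mating type carrying the SNP, and dissect about 20 tetrads at permissive temperature. Every spore gets both alleles, so 2:2 strong to weak growth at 37°C indicates one helper. A disome can also segregate 2:2, so check coverage when you sequence strong and weak pools.
3. Add the candidate to your reconstruction, or supply an extra copy on a low-copy plasmid if dosage is suspected. Include the helper alone in the ts parent.

Messy ratios suggest several modifiers or unstable aneuploidy, and call for larger spore pools. With 4:0 inheritance, consider mitochondria or, in budding yeast, a prion, which passage on 3 to 5 mM guanidine hydrochloride often cures.

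Freeze the isolate now, since extra chromosomes are easily lost.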